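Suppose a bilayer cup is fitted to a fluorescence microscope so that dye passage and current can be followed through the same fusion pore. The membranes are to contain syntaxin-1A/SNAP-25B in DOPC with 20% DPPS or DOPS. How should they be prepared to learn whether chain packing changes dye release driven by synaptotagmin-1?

Both signals come from one membrane, and a painted membrane gets its lipids from decane. DPPS does not dissolve there, as practical experience rather than measurement shows. DOPS cannot replace it, because in cholesterol-free membranes DPPS largely blocks the synaptotagmin-1 penetration that DOPS allows. Delivery must therefore start from water, and the control must share that preparation. For each mixture, combine 5 µl of 30 mM aqueous lipid with 1 µl of t-SNARE liposomes, vacuum-dry over the aperture for 60 minutes, rehydrate with buffer, unplug the hole and reseal with plain decane.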